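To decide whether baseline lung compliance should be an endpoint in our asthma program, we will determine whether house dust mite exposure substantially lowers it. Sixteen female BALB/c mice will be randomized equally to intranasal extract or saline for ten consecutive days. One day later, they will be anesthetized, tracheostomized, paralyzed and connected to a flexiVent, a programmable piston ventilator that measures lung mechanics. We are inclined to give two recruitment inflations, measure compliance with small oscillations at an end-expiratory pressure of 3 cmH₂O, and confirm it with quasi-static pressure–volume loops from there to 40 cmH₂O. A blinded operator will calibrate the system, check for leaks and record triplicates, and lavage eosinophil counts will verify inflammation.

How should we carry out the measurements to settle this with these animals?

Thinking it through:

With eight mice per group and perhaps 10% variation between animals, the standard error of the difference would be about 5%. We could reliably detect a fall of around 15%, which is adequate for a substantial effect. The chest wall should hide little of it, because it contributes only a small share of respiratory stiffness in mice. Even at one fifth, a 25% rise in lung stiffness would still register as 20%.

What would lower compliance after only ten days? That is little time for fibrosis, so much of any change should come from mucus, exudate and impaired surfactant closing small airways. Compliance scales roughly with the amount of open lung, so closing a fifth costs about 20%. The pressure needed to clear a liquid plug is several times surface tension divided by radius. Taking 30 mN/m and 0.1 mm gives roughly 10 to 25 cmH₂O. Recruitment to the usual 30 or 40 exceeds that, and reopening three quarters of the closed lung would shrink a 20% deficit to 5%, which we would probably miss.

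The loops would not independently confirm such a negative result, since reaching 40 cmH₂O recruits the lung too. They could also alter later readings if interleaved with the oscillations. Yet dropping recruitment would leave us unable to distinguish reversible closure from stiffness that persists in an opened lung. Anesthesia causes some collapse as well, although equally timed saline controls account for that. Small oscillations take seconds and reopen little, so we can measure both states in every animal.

Still, if both states looked normal, could we call compliance normal? Neither accounts for the air already present at 3 cmH₂O, so we would never have seen the whole pressure–volume curve. No estimate of plug pressures predicts what that omission costs. It is simply an empirical feature of dust mite exposure that compliance falls by around a third when the curve starts from an airless lung, yet barely moves with the maneuvers we proposed. Fluid in the airspaces may contribute, so the fall need not mean stiffer tissue.

We should take our planned readings first, to check for that mismatch, and base the decision on a terminal full-range loop. With the mouse deeply anesthetized, about five minutes of pure oxygen followed by five of occlusion removes the gas. We then ramp slowly to 40 cmH₂O and down to −10, calculating compliance between 3 and 7 on deflation. Leaks must be excluded, and lavage must wait until afterward. Our groups should be ample, though that expectation rests on a small body of evidence.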